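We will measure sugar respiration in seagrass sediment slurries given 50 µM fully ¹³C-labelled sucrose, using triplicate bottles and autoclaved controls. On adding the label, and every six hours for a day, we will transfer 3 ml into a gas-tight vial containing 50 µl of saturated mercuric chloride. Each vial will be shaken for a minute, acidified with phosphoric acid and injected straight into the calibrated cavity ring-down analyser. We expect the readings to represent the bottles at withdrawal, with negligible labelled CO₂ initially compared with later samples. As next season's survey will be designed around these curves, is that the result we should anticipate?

For a reading to represent the bottle at withdrawal, little labelled CO₂ must form afterwards. Mercuric chloride can be an imperfect poison in sediment because sulfide and organic matter bind it. Here, 50 µl of saturated solution in 3 ml gives roughly 4 mM mercury, which is a substantial dose. Even if some cells escaped it, they have only about a minute before acidification and measurement, against six hours between samples. Survival could matter in stored vials, but these are not stored.

Could the acid create labelled CO₂ chemically? It can hydrolyse sucrose, as can any surviving invertase, but the products are glucose and fructose. I see no plausible route to appreciable CO₂ during such brief handling, and the autoclaved controls would reveal one.

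Next I consider the analyser. Hydrogen sulfide released by acid can interfere with cavity ring-down carbon isotope measurements. However, the mercury should trap ordinary amounts of dissolved sulfide as mercuric sulfide, which phosphoric acid does not readily dissolve. Nothing described suggests a sulfide load that would overwhelm it.

Is the signal large enough? The sucrose supplies 600 µM labelled carbon, while seawater inorganic carbon naturally contains roughly 25 µM ¹³C. Respiring just a few percent of the addition would be obvious. Carbonate grains would dilute the enrichment on acidification, but they add no excess ¹³C. The sugar might be used quickly enough for the curves to flatten within the day, though that would be a true feature of the bottles.

Yes, I would anticipate negligible excess labelled CO₂ initially, followed by a clear rise in the live bottles, with readings that reflect the time of withdrawal. I am fairly confident of that and would go ahead as planned.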